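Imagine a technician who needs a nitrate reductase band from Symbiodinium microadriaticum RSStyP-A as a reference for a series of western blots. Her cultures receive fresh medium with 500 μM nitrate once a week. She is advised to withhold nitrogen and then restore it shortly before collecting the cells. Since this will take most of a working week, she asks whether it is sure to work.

Without the treatment, her cultures will give faint, inconsistent or absent bands, however vigorously they are growing. She could then spend days adjusting a sound assay, or wrongly doubt that the cells assimilate nitrate.

The answer is yes. Starvation followed by nitrate gives a reproducible band in RSStyP-A, as it does in Breviolum minutum SSB01, and neither strain needs a preliminary comparison. Changes in the ageing medium may be what keeps the routine signal low, but that is conjecture, and the recipe's success does not depend on it.

The cells spend four days in nitrogen-free f/2 and then receive 500 μM nitrate. They are kept at 150 μmol photons per square metre per second, given no ammonium, and harvested from the nitrate medium at three and six hours. These precautions come from B. minutum, in which darkness, ammonium and nitrate withdrawal each diminish the band. Equal protein is then blotted, with purified plant enzyme and cytochrome f to check the assay.

She should follow the advice and use the induced band near 110 kDa as her reference.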